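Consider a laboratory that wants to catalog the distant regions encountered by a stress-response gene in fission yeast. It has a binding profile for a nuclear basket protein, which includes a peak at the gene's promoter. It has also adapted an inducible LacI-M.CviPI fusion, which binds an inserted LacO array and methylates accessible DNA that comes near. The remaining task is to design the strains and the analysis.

The natural first choice is to insert the array right beside the promoter. In budding yeast, however, an array within about 3 kb of a pore attachment site reveals far fewer distant partners than one at 6–9 kb, by a factor of several to more than ten. Methylation accumulates wherever the enzyme travels, and chromatin near an anchor probably travels little. Neighboring DNA is labeled either way, so the loss is easily overlooked.

This relationship is untested in fission yeast, and even in budding yeast the best spacing is uncertain. The design should therefore test it. Measure each possible insertion's distance to the closest basket peak in either direction. Build a discovery strain at 7–9 kb and a companion at 2–3 kb, which should favor the closest partners. Much larger offsets risk sampling regions away from pores.

Give both strains 256 operator repeats. Begin with about two hours of weak induction, and adjust the inducer until local methylation stands highest above that in cells carrying only the enzyme. Immunoprecipitate and sequence the methylated DNA. Sum the reads within nucleosome-depleted regions, as uniform bins blur these narrow targets. Accept regions whose log2 enrichment over the control exceeds 0.7 at an adjusted P below 0.05. Those over 30 kb away or on different chromosomes are long-distance contacts.

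State the offset alongside each total. Similar local labeling with many more distant contacts in the discovery strain would suggest that the placement effect carries over. Different genes should be compared only at matched offsets.

Finally, ask whether partners bind the basket protein more often than nucleosome-depleted regions do overall. Test pore dependence with a viable basket mutant, the counterpart of deleting MLP1 and MLP2 in budding yeast. Validate chosen pairs with targeted 3C, because genome-wide ligation assays tend to miss such contacts.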